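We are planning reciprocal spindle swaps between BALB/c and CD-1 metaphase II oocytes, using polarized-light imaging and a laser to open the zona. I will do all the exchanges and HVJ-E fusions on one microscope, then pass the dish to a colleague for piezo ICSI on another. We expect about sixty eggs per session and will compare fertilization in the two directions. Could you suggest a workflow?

Reverse the handoff, so that your colleague injects before you exchange. Your optics and laser still leave you aspirating and fusing, which can activate the eggs. While the dish fills, the earliest ones could leave metaphase without sperm. If one strain activates more readily, that could masquerade as nuclear-cytoplasmic incompatibility.

Set aside separate spindle donors and recipients from each strain. Have your colleague inject a handful of intact recipients, steering clear of their spindles, only when you are ready for them. They go directly into 2.5 µM cytochalasin B. After 5–10 minutes, take out each spindle and pick up its replacement. Coat half of that karyoplast with HVJ-E for 40–60 seconds, tuck it under the zona, and press for 3–5 minutes. Wash well once it has fused, and alternate directions between batches.

For each direction, report the share of reconstructions with two pronuclei plus a second polar body, beside that recipient strain's ICSI-only rate. Experience elsewhere is mixed, so include some age-matched batches in your original order, and stain a few for tubulin and DNA just before injection.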